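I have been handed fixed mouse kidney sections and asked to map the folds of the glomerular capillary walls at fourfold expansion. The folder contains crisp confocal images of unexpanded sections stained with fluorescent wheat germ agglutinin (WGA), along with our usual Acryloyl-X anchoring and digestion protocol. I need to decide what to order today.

Those crisp images cannot predict my expanded signal, and neither can antibody retention figures. Acryloyl-X couples to lysines, which are scarce in WGA, so much of the stain may escape. I will start with biotinylated WGA, wash, and bind acrylamide-modified streptavidin before gelation. The streptavidin joins the polymer and holds the pattern. After anchoring, gelling, digesting and removing the protease, I will reveal it with a biotin-coupled fluorophore and expand. Other labs report mixed outcomes, so I will first compare it with direct staining and a kidney section given no WGA.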